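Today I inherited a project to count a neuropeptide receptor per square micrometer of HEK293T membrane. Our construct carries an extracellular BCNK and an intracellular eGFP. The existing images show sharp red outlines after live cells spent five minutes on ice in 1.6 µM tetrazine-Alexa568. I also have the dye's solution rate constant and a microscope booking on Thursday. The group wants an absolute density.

Sharp outlines cannot tell me how many receptors stayed unlabeled, and neither can that rate constant. Cell-surface labeling runs quickly for a minute or two and then creeps, reaching perhaps 20% here. Treating it as complete would make my density fivefold too low. I will not chase saturation, since longer or warmer staining adds little and higher doses risk unhealthy cells.

On Thursday I will first react some dye with a 500-fold excess of BCNK for 30 minutes to relieve quenching. Solution fluorescence correlation spectroscopy, at the imaging settings, will give me B, the count rate per particle, for dye and eGFP.

Next I will image 15-40 cell equators by photon counting, below detector saturation, masking both channels identically. Each N equals mean counts / (pixel dwell time × B), with eGFP's further divided by 0.8 for nonfluorescent copies. Efficiency is N(dye)/N(eGFP), and density is N(eGFP)/(πw₀z₀), using the lateral and axial focal radii.

Reported yields conflict, so I will test that 20% against my ratio. Cells lacking BCNK should stay essentially unstained.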